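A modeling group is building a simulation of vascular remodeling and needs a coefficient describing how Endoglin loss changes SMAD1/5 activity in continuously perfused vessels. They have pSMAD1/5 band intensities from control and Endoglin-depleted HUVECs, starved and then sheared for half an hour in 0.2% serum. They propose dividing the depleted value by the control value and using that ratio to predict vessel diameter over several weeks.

Start from what produces the band. Shear enhances signaling through ALK1, whose ligands, BMP9 and BMP10, come from serum:

Ligand in medium = serum fraction × ligand in undiluted serum.

Taking BMP9 as 0.5–15 ng/mL, a fraction of 0.002 gives 1–30 pg/mL, below ALK1's half-maximal point of about 50 pg/mL. Help with capture matters here, so Endoglin depletion weakens induction. A fraction of 0.20 gives 100–3,000 pg/mL, where that help should matter little, and the acute defect becomes undetectable. Blood lies on this abundant side.

Duration enters separately and cannot be deduced from the arithmetic. After a day of flow in 20% serum, depletion raises pSMAD1/5. The proposed coefficient could therefore push the simulation in the wrong direction.

It follows that the group should remeasure unstarved cells in 20% serum, with matching static controls, at 30 minutes and 24 hours. Calculate the depleted-to-control ratio separately at low and high shear, and use the 24-hour ratios for sustained perfusion. Treat them as provisional until checked in vessels, and test the ligand explanation by restoring BMP9 to low serum.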